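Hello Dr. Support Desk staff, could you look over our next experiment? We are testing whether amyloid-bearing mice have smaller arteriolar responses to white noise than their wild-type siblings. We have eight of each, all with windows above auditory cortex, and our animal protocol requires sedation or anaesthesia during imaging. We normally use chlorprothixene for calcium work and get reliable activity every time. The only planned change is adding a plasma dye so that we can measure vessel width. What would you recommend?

Change the drug as well. Chlorprothixene can leave wide-field calcium activity looking normal while almost eliminating arteriolar dilation, so both genotypes could appear equally flat. Omit it completely. Induce briefly, maintain every mouse at about 1% isoflurane, and let resting diameter stabilise. Dilation should be preserved or larger, but later, so set your peak window from pilot traces. Avoid exceeding roughly 1.5%, where blunting is reported. Support for this is limited and differs between labs, so confirm first that your wild types dilate clearly more to noise than they fluctuate in silence.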